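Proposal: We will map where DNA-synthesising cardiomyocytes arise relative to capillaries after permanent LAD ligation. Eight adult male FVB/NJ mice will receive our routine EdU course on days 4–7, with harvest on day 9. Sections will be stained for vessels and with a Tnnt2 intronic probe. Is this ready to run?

Review: Not until we consider that a routine timetable is being applied to an unusually sluggish cell. Whatever starts after observation ends gets recorded as absent. Acrylic films tested just after wetting likewise seem to lack a class of bound water that appears after a week's soak, probably because water enters slowly.

Your dates suit interstitial cells. The cardiomyocyte map would be nearly blank, and responsive regions would seem inert.

In these mice, cardiomyocyte DNA synthesis crests around days 12–15, for reasons unknown, and the first week offers about a tenth as much at best. Move the injections to days 12–15, at 200 µg intraperitoneally daily, and harvest on day 17. Only around 0.5% of border and 2% of infarct cardiomyocyte nuclei will label, so image thousands and include the surviving muscle within the infarct.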